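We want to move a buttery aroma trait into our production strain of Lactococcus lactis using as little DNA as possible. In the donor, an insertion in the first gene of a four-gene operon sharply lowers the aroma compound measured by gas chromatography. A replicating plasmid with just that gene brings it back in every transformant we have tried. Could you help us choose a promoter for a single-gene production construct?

First establish that you are transferring the right gene. Your plasmid may have recombined into the donor's operon and reactivated three silenced genes, even in every transformant. This possibility rests on limited evidence, but you can test it directly.

In the cultures used for chromatography, compare downstream transcripts among donor, mutant, empty-vector and rescued strains. Check rescued clones by PCR for vector-chromosome junctions and, with primers outside the cloned region, for loss of the insertion.

If downstream genes stay silent, begin single-gene promoter trials. If expression returns, retain the whole operon until in-frame deletions identify the contributors.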